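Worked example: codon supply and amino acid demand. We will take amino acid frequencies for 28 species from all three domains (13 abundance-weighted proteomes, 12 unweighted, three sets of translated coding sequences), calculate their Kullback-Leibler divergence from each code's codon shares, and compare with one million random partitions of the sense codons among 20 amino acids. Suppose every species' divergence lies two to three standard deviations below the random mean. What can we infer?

Kullback-Leibler divergence comes from information theory, where it measures the mismatch between the symbol frequencies in messages and those a code assumes. Applied here, it relies on the counted amino acids representing what cells actually use. Translated coding sequences count each gene once, regardless of expression, and reflect nucleotide composition, so they might exaggerate the match. Unweighted proteomes share that limitation.

For this to explain the result, however, the match would have to disappear when abundance is included. Instead, all 13 abundance-weighted proteomes show it too. That is reasonable, because weighting shifts frequencies while generally leaving leucine, alanine and glycine common and tryptophan, cysteine and methionine scarce. The data source therefore does not account for the finding.

The randomisation also relies on a comparable reference. If random partitions had much more uneven codon shares than natural codes, almost any fairly even composition would favour the natural code. Assigning 61 codons at random, with every amino acid represented, gives about three codons each with a standard deviation of roughly 1.6, almost the same spread as the standard code. The advantage thus reflects which amino acids receive more codons. Loss of codon block structure is irrelevant, since only counts enter this calculation.

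Finally, combining scores would assume independent observations. These species share ancestry, nearly identical codes and broadly similar compositions, so their agreement shows the breadth of one pattern and cannot be multiplied into 28 independent confirmations.

The supported inference is that natural codon allocations match amino acid usage moderately but consistently better than typical random allocations, across all three domains and all three data types. Tail probabilities should be read directly from the million partitions, since the distribution is probably skewed. The match does not establish optimality or causal direction, because codes could have adapted to demand, or mutation could have drawn protein composition towards codon supply.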